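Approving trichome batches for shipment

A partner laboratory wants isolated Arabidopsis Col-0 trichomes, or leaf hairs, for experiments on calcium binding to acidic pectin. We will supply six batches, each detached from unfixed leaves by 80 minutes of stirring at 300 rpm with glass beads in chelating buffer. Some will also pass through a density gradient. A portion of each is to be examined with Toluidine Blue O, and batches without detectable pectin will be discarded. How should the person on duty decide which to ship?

Stain for at least an hour before judging any batch. Most stirred Col-0 trichomes remain clear or faint after five minutes in this dye, although they contain pectin, so a quick check would send usable material to the bin.

1. Keep the release procedure the same for all six batches. Vortexed Col-0 trichomes mostly colour within five minutes, so mixing release methods can create an apparent difference in quality.
2. Combine 20 µL of suspension with 20 µL of dye. A conventional starting solution is 0.02% (w/v) in water before mixing.
3. Incubate in the dark at room temperature for 60 minutes or more, using one duration throughout. This gives stirred trichomes time to turn pink-purple. Include the gradient-purified batches, because they show the delay too.
4. Examine the trichomes under brightfield, counting pale ones as well. Pink-purple in the trichome itself indicates acidic pectin, whereas colour in attached clumps doesn't count. Approve mostly coloured batches, since an hour may not reach every hair.
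5. If a batch remains mostly pale, try 120 minutes and treat another portion with Ruthenium Red, an independent pectin stain that needs no extra time after stirring. Include Col-0 trichomes vortexed three times for 30 seconds to confirm that both dyes work.
6. If that control stains but the batch takes neither dye, measure pectin chemically before rejecting it, because paleness alone doesn't prove absence.

A technician asks, "What slows the staining, and would the answer change these steps?"

The cause is unsettled. Vortexing might injure cells and admit dye faster, or the long stay in chelator during stirring might remove or alter some pectin. The hour works in either case, although it doesn't show that all the original pectin remains. Ship the batches that stain, and label them as containing detectable acidic pectin.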